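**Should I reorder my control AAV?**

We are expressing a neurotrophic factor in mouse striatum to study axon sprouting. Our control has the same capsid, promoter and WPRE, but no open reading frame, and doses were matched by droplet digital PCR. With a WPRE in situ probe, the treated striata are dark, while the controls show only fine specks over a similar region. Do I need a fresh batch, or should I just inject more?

**Best answer**

Nothing you describe calls for either. Fine specks across the target are what you should expect from a well-delivered null. Coding RNA tends to fill cells, while RNA lacking a reading frame is probably held in the nucleus or cleared faster. A null can look weaker even at a higher dose, and even beside a vector that kills neurons. Injecting more to match darkness risks gliosis in your controls.

Check delivery by location. Using pilot and uninjected sections, set a threshold that retains single specks. Trace the region containing labeled cells through the series, then divide its area within the striatum by total striatal area. Don't substitute stained-pixel area, which favors filled cells. If you need a number supporting equal delivery, assay vector DNA in striatal tissue. Absent or misplaced label would be a reason to troubleshoot.

The evidence is thin and comes from another setting, so inspect your own cells at high power with a nuclear counterstain. Keep intensity comparisons among mice given the same vector.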